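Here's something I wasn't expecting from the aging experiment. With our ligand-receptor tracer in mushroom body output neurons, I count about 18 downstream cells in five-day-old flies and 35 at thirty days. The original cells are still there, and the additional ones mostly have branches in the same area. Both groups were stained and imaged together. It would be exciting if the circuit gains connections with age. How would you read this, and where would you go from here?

My best bet is that you're seeing label accumulate. These tracers integrate signal over time, so weak partners that were there all along can cross the detection threshold by thirty days. That would give you the original cells plus extras in the same area, and staining together doesn't control for it.

I'd next give both ages the same labeling window. If your driver is GAL4, restrict the ligand with temperature-sensitive GAL80, keep flies at 18°C, and shift them to 29°C for five days ending at about day ten or day thirty-five. Try about ten brains per group, counted blind, with unshifted siblings to check leak. Matching counts would favor accumulation, while a persistent excess in older flies would make your idea much more interesting.

Two other causes are worth checking alongside. Receptor background can rise with age, so include thirty-day flies lacking ligand. The driver may also strengthen or spread to other cells, so compare the ligand staining at both ages.

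Meanwhile, look up any extra cells you can identify in the hemibrain or FlyWire. If they're already weak partners in those young flies, accumulation is the likely explanation. If they aren't, they may just touch your neurons, since synNotch ligands such as neurexin fusions can label non-partners even when they look synaptic by staining. This varies between labs, so check whether yours labels known non-partners, for example projection neurons of other glomeruli when expressed in one olfactory receptor class. If the difference survives these checks, or gating proves too leaky, test one or two cell types at both ages with synaptic GRASP or optogenetic stimulation and calcium imaging.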